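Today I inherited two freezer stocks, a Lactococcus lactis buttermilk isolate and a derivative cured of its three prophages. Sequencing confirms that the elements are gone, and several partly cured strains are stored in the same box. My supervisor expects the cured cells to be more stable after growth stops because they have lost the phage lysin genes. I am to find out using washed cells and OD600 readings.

I should compare the strains at both 30 °C and 37 °C, with and without 0.05% Triton X-100, and make detergent-free 37 °C a main comparison. Triton alone would be quick, but by permeabilizing both strains' membranes it could remove the very difference I am seeking. Plain buffer at 30 °C may be too slow to expose it. Warming gives me a chance of useful lysis with no detergent present.

I need at least three separately inoculated cultures of each strain, grown to roughly OD600 0.6. I will spin them for 15 minutes at 5,000 × g and 4 °C, wash once in 50 mM potassium phosphate at pH 7.0, and bring them to roughly 0.7 in the same buffer. Each suspension will supply all four conditions, with one plate per temperature and matching blanks. Should wells be scarce, I will sacrifice heat-killed controls before touching either 37 °C condition.

I will take a reading every 15 minutes and keep going if the decline is small. My spreadsheet will subtract blanks and compute 100 × (1 − ODt/OD0), the percentage of starting turbidity lost by time t. Strains get compared only under matching conditions. To convince me, a gap must stand clear of the differences among replicate cultures and appear again on another day. Two flat curves will count as inconclusive.

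I must not assume my supervisor's direction is right. Prophages can protect their hosts, so the cured cells might lyse sooner.

If the strains separate only without Triton, I will check halos on killed Micrococcus agar. Equal halos would make a membrane change plausible, though unproven. If they also separate in Triton, I will suspect the hydrolases or wall. Next I will put the partly cured strains through the informative condition and restore the candidate prophage to exclude stray mutations.

The precedent is only one strain family, so I cannot predict an effect size or assume the answer holds in buttermilk.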